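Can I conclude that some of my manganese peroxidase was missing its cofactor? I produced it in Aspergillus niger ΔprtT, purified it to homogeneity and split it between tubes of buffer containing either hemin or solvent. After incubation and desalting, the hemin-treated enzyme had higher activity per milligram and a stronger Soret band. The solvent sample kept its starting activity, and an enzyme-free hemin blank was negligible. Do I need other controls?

Dismissing this as a protein supplement effect would be a mistake. That concern arises when cultures receive hemoglobin, whose benefit soy or skim milk can reproduce even where albumin cannot. You added hemin to purified enzyme, so neither extra protein nor secretion was involved.

Your reading is right: the preparation contained enzyme lacking heme. Report the ratio of blank-corrected specific activities, treated over solvent, together with the spectra. Labs get mixed results from feeding hemin to cultures, so check that separately before changing your medium.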